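An enzymologist who sees a highly methylated pectin cut fastest will naturally assume that the enzyme likes methyl groups. But commercial pectins vary in chain length too, and short chains often react faster. If that bottle happens to contain fragments, size is probably supplying some of the preference.

Now take brain imaging. Smoothing that stops at anatomical borders can score as more accurate than ordinary smoothing. But it also averages fewer points, and if the score punishes blurring, it can win just by blurring less. Each time, the advertised difference travels with another that moves the number.

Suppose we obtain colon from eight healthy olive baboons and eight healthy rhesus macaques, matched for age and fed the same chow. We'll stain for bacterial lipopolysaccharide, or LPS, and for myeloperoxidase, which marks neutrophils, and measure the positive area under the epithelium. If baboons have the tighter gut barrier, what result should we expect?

Notice that changing species changes many things at once, and several of them feed our number. Leakiness is our advertised difference. Travelling with it, as chain length and blurring did, are the tissue's tendency to retain LPS and its resident cell population. If baboons have more of those, they could stain more heavily behind a tighter barrier, and we'd get the ranking backwards. The analogy can't tell us whether they do.

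We have grounds for caution, though. Healthy African green monkeys stain more for both markers than healthy rhesus, even matching some with chronic SIV, yet their epithelium is whole and their distant nodes are almost free of LPS. So expect no dependable ranking from local stains. Nor can we readily match animals for retention, as we'd match pectins for size. Keep each species' staining as its own baseline. Then trace claudin-3 along three or four stretches of epithelium, and stain axillary nodes for LPS and E. coli. A tighter barrier should show up as fewer breaks and less spread.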